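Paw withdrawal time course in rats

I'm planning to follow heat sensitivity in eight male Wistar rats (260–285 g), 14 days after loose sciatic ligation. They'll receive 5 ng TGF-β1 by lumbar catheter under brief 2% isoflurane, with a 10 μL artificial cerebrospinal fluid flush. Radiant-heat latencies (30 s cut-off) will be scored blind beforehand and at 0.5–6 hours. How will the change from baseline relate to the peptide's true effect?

Each rat serves as its own control, so I need to ask what else happens between baseline and the later readings. Isoflurane comes first, since sedation or cooled paws could lengthen withdrawal latency. But it is poorly soluble in blood, and rats recover within minutes of a brief exposure at 2%. To mimic useful relief, it would have to add seconds to the latency for hours. I would expect at most a small residue at 30 minutes, and essentially none from an hour onwards.

Next I consider the fluid and catheter. The 10 μL flush is small against a few hundred microlitres of cerebrospinal fluid, and its composition is close to physiological. Even if the peptide stock contains dilute acid, a small diluted volume should be buffered quickly. Slow injection through an established catheter should not cause lasting analgesia, and hypersensitivity at day 14 should be fairly stable over six hours.

The plastic deserves a thought too, because TGF-β1 is sticky and 5 ng is very little protein. Without carrier, an appreciable share could remain on the tube and catheter walls. That would reduce the delivered dose without creating false relief. I would use carrier albumin and low-binding tubes, and confirm that the flush exceeds the dead volume, which is roughly 6 μL for 10 cm of PE-10 tubing.

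I therefore expect the change from baseline to approximate the true effect of the delivered peptide, in both direction and size, with little contribution from the procedure. A rise of several seconds sustained beyond the first hour would reasonably be read as reduced heat hypersensitivity, with any readings at the 30 s cut-off treated as lower bounds. A vehicle group given the same anaesthetic and flush would confirm the attribution, particularly for a small change confined to 30 minutes, but I would expect it to stay near baseline.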